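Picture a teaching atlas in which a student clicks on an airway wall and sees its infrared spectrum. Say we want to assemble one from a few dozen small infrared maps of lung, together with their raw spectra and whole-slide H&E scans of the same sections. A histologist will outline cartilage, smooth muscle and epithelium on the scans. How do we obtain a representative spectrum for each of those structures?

Most people would cluster both images, align them by mutual information, and average the spectra under each outline. But those averages depend on the placement, and for a small map on a whole slide, plain mutual information tends to peak in large background areas. That happens even if background has a class to itself. A misplaced map gives your atlas missing or mislabeled spectra.

So attend to placement first. Bring the scan to the infrared pixel size, mark background as 0 in both images from glass color and raw integrated absorbance, and cluster the tissue. Then run a coarse-to-fine search for the highest restricted mutual information:

MI + m·log(0.75) + b·log(1 + 0.25m/b).

MI here is ordinary mutual information, background included. The letter m stands for the proportion of pixels pairing tissue with background, and b for the proportion pairing background with background. Stick to one logarithm base, and let the last term be zero if b is. You are gently discouraging tissue on glass while letting the tissue clusters find their own partners.

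For lung maps around 320×180 pixels, expect this whole procedure to place about four-fifths correctly. Have the histologist approve the overlays, and then average the spectra within each outline.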